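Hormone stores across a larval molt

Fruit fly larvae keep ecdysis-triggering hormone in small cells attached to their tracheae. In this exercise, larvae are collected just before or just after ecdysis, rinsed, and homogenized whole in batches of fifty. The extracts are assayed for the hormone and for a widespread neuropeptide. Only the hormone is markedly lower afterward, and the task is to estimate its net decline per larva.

Begin by asking whether the hormone-rich cells reached the extract at both stages. Here they did, since the larvae were homogenized whole. The answer can differ for dissected organs, where a small storage region may be torn away and create a false decline that a widespread reference peptide fails to expose. With no dissection, that error has no opportunity to arise, and the ordinary calculation applies. Divide each batch total by fifty, compute 1 − (mean after / mean before), and report the net decline with its uncertainty, treating batches as replicates.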